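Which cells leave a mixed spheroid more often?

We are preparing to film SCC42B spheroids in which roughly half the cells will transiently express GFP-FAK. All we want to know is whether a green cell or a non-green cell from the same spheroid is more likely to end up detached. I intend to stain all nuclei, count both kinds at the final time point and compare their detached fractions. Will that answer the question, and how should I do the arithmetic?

Yes, it will. Comparing cells within a spheroid causes trouble when it is used to judge what transfection does. In this line, GFP-FAK promotes shedding while most shed cells are GFP-negative, so treating those cells as an unaffected baseline gives the opposite conclusion. That question requires separate reporter-only cultures. You are asking only which kind leaves the same spheroid more often, so the internal comparison is itself the answer, whatever produces the difference.

1. Keep one spheroid per well, so that each loose cell has a known source.
2. Fix the end point, the GFP threshold and the definition of detachment before scoring. A single cell with no contact with the spheroid or its strands is a workable definition.
3. Image the full depth of the spheroid and its surroundings, with the same settings throughout. Use the nuclear stain to find cells, so that non-green ones are not overlooked.
4. Record four counts for each spheroid: green attached, green detached, non-green attached and non-green detached.
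5. Calculate D(green) = green detached/(green attached + green detached), and likewise D(non-green). The denominators matter because the more numerous kind would supply more loose cells even if both left equally readily.
6. Take D(non-green) − D(green) for each spheroid. A difference remains usable when no green cell leaves.
7. Average those differences within each independent transfection. Report the mean and confidence interval across transfections, which are your replicates.

A positive difference means that non-green cells leave more often, which is what you should expect with this line and construct. Go ahead with your design, and state the result as a comparison of the two kinds of cell within mixed GFP-FAK spheroids.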